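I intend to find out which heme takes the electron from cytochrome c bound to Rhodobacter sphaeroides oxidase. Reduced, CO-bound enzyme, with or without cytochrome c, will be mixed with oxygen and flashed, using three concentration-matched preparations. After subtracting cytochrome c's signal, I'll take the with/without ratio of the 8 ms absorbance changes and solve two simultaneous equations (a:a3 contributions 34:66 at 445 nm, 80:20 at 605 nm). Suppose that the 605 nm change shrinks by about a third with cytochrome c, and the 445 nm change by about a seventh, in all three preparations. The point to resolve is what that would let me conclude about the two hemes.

Both hemes lose absorbance at 445 and 605 nm as they oxidise, but in different proportions. Heme a dominates at 605 nm, whereas heme a3 contributes more at 445 nm. An electron arriving from cytochrome c cancels part of the decrease, so the relative shrinkage at the two wavelengths identifies the heme that holds it.

Let x and y be the additional fractions of heme a and heme a3 that are reduced at 8 ms when cytochrome c is present. The with/without ratios are about 0.67 and 0.86, so the equations are:

0.80x + 0.20y = 0.333 at 605 nm

0.34x + 0.66y = 0.143 at 445 nm

These give x of about 0.42 and y of about zero.

Published coefficients differ, so could the assignment depend on my choice? Using 45:55 at 445 nm gives x of about 0.44 and y of about −0.10. Heme a barely moves, and the slightly negative value still indicates no extra reduction of heme a3, while showing that its estimate is uncertain by roughly a tenth. For the electron to be on heme a3 alone, the fractional shrinkage at 445 nm would have to be about three times that at 605 nm under either set. Here it is less than half, in all three preparations. The disagreement is much too small to reverse that pattern.

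I could conclude that the electron from cytochrome c resides on heme a at 8 ms, leaving roughly 40–45% of that heme reduced relative to the control. Heme a3 shows no detectable additional reduction, and the assignment is the same with either set of coefficients.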